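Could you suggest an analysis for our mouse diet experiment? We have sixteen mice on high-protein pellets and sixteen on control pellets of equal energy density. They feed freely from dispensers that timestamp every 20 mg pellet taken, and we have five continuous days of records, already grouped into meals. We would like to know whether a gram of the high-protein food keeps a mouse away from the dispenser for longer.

Base the comparison on how full each mouse is when it stops eating. Meal size misses whatever remains from earlier meals, and interval divided by meal size also credits baseline waiting to the food, flattering small meals.

Begin at zero after a long pause and work through each mouse's meals. Food remaining is max(0, √F − k × gap/2)², where F is fullness after the previous meal and gap is the time since it ended. Add the new meal's grams to obtain the next F. Use one k for both diets, chosen to predict held-out control intervals best, and repeat at half and one and a half times that value.

Regress each complete interval on the F at its start, using `interval ~ F * diet + (1 | mouse)`, separately for day and night. Compare the slopes, which give delay per gram, and the predicted intervals at equal fullness.

Support in mice is only exploratory, so check the lines against moving averages. Protein may also slow emptying, which you would have to measure independently before claiming greater sensitivity to fullness.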